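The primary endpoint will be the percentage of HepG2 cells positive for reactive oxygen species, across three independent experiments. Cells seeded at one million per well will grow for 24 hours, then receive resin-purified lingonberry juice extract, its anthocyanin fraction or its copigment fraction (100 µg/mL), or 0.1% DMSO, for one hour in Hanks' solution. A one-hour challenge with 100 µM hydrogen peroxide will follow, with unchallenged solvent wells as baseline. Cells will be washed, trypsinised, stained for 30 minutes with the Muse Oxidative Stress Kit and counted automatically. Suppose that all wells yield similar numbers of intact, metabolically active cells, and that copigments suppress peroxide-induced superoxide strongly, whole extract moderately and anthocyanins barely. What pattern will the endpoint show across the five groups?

My first thought is that 100 µg/mL of polyphenols, followed by peroxide in serum-free Hanks' solution, might injure cells, so that washing removes the most stressed ones and mimics protection. That would require substantial, unequal loss or damage. All wells yield similar numbers of intact, metabolically active cells, so I can set it aside.

Next I consider what the extracts might do to the readout. The kit uses dihydroethidium, whose oxidation products fluoresce red, and it responds chiefly to superoxide, the species said to change here. Anthocyanins absorb green light and can fluoresce weakly, so they could in principle distort the signal. However, they lose much of their coloured form near neutral pH, enter cells poorly, and are largely removed by washing and trypsinisation before staining. I doubt enough remains to move many cells across the gate. The same washing limits direct reactions between the probe and leftover copigments or peroxide.

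That leaves the routine handling. Two hours in Hanks' solution and trypsinisation can raise background oxidation, while DMSO scavenges hydroxyl radicals. These would have to saturate or abolish the response to hide the ranking, which is unlikely with brief handling and 0.1% solvent, and the controls share them. Polyphenols can also generate some peroxide in buffer, but any such contribution is already included in the stated net suppression.

I expect the percentage of positive cells to follow the underlying superoxide levels. Peroxide with DMSO will be highest, with the anthocyanin fraction about the same or slightly lower. Whole extract will be intermediate, and the copigment fraction will be lowest among the challenged groups, approaching the low baseline of the unchallenged solvent wells. Because the endpoint counts cells above a threshold, the gaps need not be proportional to superoxide concentration, but the order should hold.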